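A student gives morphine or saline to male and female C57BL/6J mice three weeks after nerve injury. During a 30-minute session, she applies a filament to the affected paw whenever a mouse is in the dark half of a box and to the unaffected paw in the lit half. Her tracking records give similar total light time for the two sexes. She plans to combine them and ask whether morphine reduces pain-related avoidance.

Question 1. Do the matching totals justify combining the sexes?

They do not. One mouse can begin deep in the dark and gradually leave, while another stays at an intermediate level, and both accumulate the same total. Males may therefore have learned avoidance while females did not. Averaging equal groups would then hide about half of morphine's effect.

Question 2. What should she establish first?

She must show that the task worked in the saline mice of each sex. She should plot percent light time in six five-minute blocks and calculate final minus initial for every animal. She needs overall dark preference with a progressive increase, supported by the mean, its confidence interval and the count of mice rising. Only then should she compare morphine and saline increases directly, pooling if both sexes pass and behave alike.

Question 3. What may she conclude if saline females stay flat?

Morphine's effect on their avoidance is inconclusive, and she should publish their curves. They may still have pain and obtain relief, which withdrawal thresholds can help assess. Such failures are little studied, so she should pilot a revised protocol in females.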